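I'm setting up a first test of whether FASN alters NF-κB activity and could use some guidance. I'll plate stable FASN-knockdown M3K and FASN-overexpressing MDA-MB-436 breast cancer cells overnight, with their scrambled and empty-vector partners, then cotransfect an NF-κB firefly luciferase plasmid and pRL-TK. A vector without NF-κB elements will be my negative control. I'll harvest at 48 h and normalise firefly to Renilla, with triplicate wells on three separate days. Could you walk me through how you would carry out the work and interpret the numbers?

Suppose we obtain reproducible ratios and a quiet negative control, yet reach the wrong conclusion. Working backwards, we first meet the denominator. If FASN changed TK promoter output, Renilla could create an apparent NF-κB effect, and a control vector reading near background might not reveal it. A false twofold result would need a twofold change in Renilla per delivered plasmid that firefly didn't share. General differences in uptake and translation largely cancel, so we needn't assume this, but we should inspect both raw signals. If Renilla per unit protein consistently tracks FASN, we'd confirm with another normaliser.

Next, could a plasmid misrepresent chromosomal targets? It lacks their normal chromatin and enhancer context, but responds to the same nuclear NF-κB. Those differences can alter individual genes' responses, yet are unlikely to reverse a comparison of the same reporter within a matched pair. For a first test, that limits the scope without undermining the assay.

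So we'd go ahead, confirming FASN levels and plating each pair to reach similar density without overgrowth at harvest. We'd use common DNA mixes with roughly ten to twenty parts firefly plasmid to one part pRL-TK, keeping serum and medium changes identical. Untransfected wells give us background, and a few wells given TNF-α for the last six hours show that the reporter responds. At 48 hours, we'd lyse, read both luciferases within the linear range, subtract background and calculate each well's ratio. We'd average triplicates and divide by that day's matched control, giving three independent fold changes per pair.

If knockdown raises the ratio and overexpression lowers it, with no matching shift in the element-free vector, we'd conclude that FASN restrains NF-κB-dependent transcription. The reverse pattern means it promotes it, while a change in only one pair suggests dependence on cell context. Endogenous transcripts such as NFKBIA would be our next step.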